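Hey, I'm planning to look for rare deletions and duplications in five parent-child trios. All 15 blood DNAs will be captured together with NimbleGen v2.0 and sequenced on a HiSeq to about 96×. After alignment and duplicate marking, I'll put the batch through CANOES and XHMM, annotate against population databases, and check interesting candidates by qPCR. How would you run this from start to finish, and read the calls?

Blood DNA processed together is good material for depth comparison. If libraries share a capture, amplification can swap some indexes, but even a rough 1 to 2% exchange would only move a deletion ratio from 0.50 to about 0.51, which is negligible.

Panel size matters more. CANOES can work with a small, well-matched reference set, but XHMM learns noise from principal components and is better suited to several dozen samples or more. Fifteen provide only fourteen components, so removing several also removes an appreciable share of real signal. Requiring both callers to agree would discard true events.

The references are also relatives. An inherited deletion puts another carrier among the fourteen comparators. With equal weights, this lowers the mean by only about 4%, but adds a standard deviation of about 13% of normal depth, comparable to or above ordinary noise. Large deletions should survive, while short events and duplications may be missed in both carriers, or only in the parent, making them look de novo.

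The run should therefore use a modified reference design. Prepare uniquely indexed libraries identically, capture, sequence, align and mark duplicates, then check coverage, contamination, sex and parentage. Count well-mapped reads per target, handling sex chromosomes separately. Use CANOES as the main caller, comparing each person with the twelve people outside their family. Add unrelated exomes from the same kit and facility if their profiles match, ideally reaching fifty or more. Without them, treat XHMM as supporting evidence only.

Genotype every candidate in all three family members and inspect ratios near 0.5, 1 and 1.5. A de novo call requires positive evidence of two copies in both parents. Prioritise rare, multi-exon events outside segmental duplications, and run qPCR on the whole trio. An empty call list will not exclude small variants.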